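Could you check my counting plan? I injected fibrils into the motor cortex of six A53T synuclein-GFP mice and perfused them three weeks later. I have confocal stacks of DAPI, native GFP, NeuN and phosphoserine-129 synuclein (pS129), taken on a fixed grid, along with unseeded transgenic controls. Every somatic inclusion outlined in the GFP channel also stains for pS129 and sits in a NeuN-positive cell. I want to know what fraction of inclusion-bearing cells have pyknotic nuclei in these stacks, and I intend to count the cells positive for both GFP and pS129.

Your double-positive count is appropriate for these stacks.

Requiring both signals causes trouble when some GFP inclusions lack pS129. Those inclusions often accompany pyknotic nuclei, so dropping them hides death. Pooling cells can also mislead when long-lived astrocytes hold many of the inclusions. However, you outlined your inclusions in GFP, and all of them proved to be phosphorylated and neuronal. Your rule excludes nothing, and there are no astrocytic hosts to dilute the result.

Proceed as you intended.

1. Code the files so that the scorer does not know which mouse they came from.
2. Use the unseeded controls to fix intensity and size thresholds that reject diffuse somatic GFP, presynaptic puncta and antibody background. Apply the same settings to all six animals.
3. Mark the double-positive somatic inclusions and follow each through the stack to its nucleus. A flat projection can pair an inclusion with a neighboring cell. Count each cell once, however many inclusions it holds.
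4. Score those nuclei in the DAPI channel alone, calling them pyknotic when they are shrunken and their chromatin is bright and condensed. Use one consistent rule for nuclei cut by the edge of the stack.
5. For each mouse, divide the number of pyknotic double-positive cells by the total number of double-positive cells. Report both counts, and summarize the six fractions with the mouse as the unit of replication.
6. Support the nuclear scoring with TUNEL or cleaved caspase-3 on spare sections.

Describe the result as the fraction of inclusion-bearing neurons that were pyknotic at three weeks. As with any fixed-tissue count, it does not include cells that had already died and been cleared.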